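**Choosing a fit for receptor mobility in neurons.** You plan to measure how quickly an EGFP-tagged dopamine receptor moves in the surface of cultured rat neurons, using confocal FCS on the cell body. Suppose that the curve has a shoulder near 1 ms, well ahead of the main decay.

Start with slow 2D plus fast 3D diffusion, and multiply the sum by a microsecond photophysics factor. For EGFP-tagged β2-adrenergic receptor in CHO-K1 and HEK293T cells, this shoulder is intracellular diffusion, even without detectable free EGFP, so a blinking term could misassign yours.

To check it in neurons, widen the pinhole from 50 to 100 µm at constant power, then refocus toward the cytoplasm. Choose blinking only if widening lengthens the slow time while the fast time stays put. If widening slows the shoulder and refocusing enlarges it, report fast intracellular diffusion.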